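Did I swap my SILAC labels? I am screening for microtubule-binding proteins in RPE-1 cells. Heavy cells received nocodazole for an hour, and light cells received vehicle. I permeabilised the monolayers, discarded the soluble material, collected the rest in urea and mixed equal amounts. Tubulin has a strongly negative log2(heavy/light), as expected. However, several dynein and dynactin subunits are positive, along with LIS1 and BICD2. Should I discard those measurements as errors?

Keep them. A label swap would have inverted tubulin too, and several partners rising together suggests relocation.

Your urea sample contains everything that survived permeabilisation, including nuclei. During nocodazole treatment, dynein accumulates at the nuclear envelope and stays there through extraction. Dynactin, LIS1 and BICD2 apparently accompany it. When the envelope gains more than the microtubules lose, a true microtubule binder gets a positive ratio. You are measuring net redistribution across the whole residue.

Calculate normalised log2(drug/vehicle) across replicates, and confirm that MAP4 or EML4 drops alongside tubulin. Never normalise to dynein. Rank proteins from the most depleted, test sliding windows of ten for enrichment of microtubule annotations, and place your cut-off where enrichment disappears for ten consecutive windows.

Put the rising proteins on a separate list of relocation candidates, without calling them non-binders. Image them with and without drug, in intact and extracted cells, looking first at the nuclear rim. The evidence for the partners is less direct than for dynein, and the response may depend on cell type and cell-cycle stage.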